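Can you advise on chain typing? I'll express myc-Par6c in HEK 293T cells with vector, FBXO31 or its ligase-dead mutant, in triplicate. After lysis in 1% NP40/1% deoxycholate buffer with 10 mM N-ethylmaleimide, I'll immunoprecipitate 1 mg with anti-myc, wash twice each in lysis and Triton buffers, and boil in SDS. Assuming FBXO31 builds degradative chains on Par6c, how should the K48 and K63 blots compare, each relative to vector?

Degradative chains should give a stronger high-molecular-weight K48 smear with FBXO31 than with vector, while K63 stays near its vector level. The ligase-dead mutant should fail to increase either.

Because you boil only after the immunoprecipitation, some Par6c partners could survive the washes and contribute their own ubiquitin. To change the comparison, though, they would have to carry enough K48 signal to swamp that on Par6c, or gain K63 chains specifically when active FBXO31 is present. Nothing here points to either. Overexpressed Par6c is the directly captured protein, 1% deoxycholate strips many weaker partners, and constitutive partners contribute to the vector lane too. The likeliest FBXO31-dependent passenger is the autoubiquitinated ligase itself, which would probably add a little K48 signal in the direction you already expect. A hot SDS lysis would matter for proving that the chains are attached to Par6c, but given your assumption that they are, it should yield the same linkage pattern.

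So expect K48 to rise relative to vector and K63 to show little or no rise, with the mutant at or somewhat below vector if it competes with endogenous FBXO31. Normalize each smear to recovered myc-Par6c, since active FBXO31 will reduce the amount of substrate. Compare fold changes within each blot, because the two linkage antibodies differ in sensitivity and their raw intensities aren't comparable.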